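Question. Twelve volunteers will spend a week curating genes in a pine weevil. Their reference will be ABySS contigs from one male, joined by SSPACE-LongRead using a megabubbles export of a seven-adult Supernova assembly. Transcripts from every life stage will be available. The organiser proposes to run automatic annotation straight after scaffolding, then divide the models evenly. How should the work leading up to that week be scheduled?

Model answer. Missing transcript evidence often delays curation, but every stage is covered here. The timetable's weakness is that it commits labour to a merged product, one source of which contains alternative copies of the same regions. Such copies can survive merging, and every later step then treats them as distinct.

The megabubbles guide carries both phased haplotypes, with pooling probably increasing the excess. Even if the male's contigs are clean, expect false duplication of many or most complete BUSCOs. Volunteers would spend their week curating alleles as paralogues, on a reference that would need rebuilding.

Schedule the sequencing of one adult first, followed by a pseudohap2 export from which one pseudo-haplotype is kept. Next allow time to assess its BUSCO duplication, read depth and length relative to a single-individual k-mer estimate, because allelic copies can persist. Reserve a slot for Purge Haplotigs and reassessment in case duplicates, half-depth regions or excess length appear. Only then scaffold and annotate. Assign models to volunteers once the annotation, reduced to one isoform per locus, has passed its own BUSCO check.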